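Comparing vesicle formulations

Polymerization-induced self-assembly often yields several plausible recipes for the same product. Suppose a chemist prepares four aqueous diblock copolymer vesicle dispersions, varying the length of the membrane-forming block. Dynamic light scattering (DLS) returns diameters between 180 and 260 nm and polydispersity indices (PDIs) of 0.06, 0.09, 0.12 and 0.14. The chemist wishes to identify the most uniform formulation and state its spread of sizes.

These readings settle neither question. PDI is extracted from a small departure from exponential decay in a signal dominated by the strongest scatterers. A broad population can therefore score below 0.1, and neighboring values can fall in the wrong order. Nor should √PDI be quoted as the width, since it can err in either direction.

Begin with transmission electron microscopy of all four dispersions, which exposes small spheres that scattering overlooks. Next, record small-angle X-ray scattering at about 1% w/w, reaching below q ≈ π/R, where R is the mid-membrane radius. Similar radii produce repeated fringes, whereas varied radii blur them.

Fit a vesicle model with separate Gaussian distributions for radius and membrane thickness, allowing for instrumental smearing. Rank the formulations by σR/R, the standard deviation of the radius over its mean. Roughly 15% is relatively narrow and 30% is broad. These guides rest on limited, model-dependent evidence, so check that the fitted spread is consistent with the micrographs before naming the best recipe.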